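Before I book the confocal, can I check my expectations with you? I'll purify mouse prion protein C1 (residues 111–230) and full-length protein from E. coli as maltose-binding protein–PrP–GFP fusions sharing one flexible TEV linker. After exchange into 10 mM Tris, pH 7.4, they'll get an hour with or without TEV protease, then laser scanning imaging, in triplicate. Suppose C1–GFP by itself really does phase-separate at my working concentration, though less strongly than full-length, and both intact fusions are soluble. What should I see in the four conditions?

If I imagine this giving the wrong answer, it is because C1 stays diffuse after TEV while full-length condenses and both untreated controls look perfect. I would conclude that C1 cannot phase-separate, when perhaps its tag never came off. Imaging alone cannot reveal that, since cut and uncut protein are both green.

How likely is it? Both constructs have the same flexible linker and recognition site, and C1 begins with a dozen or so unstructured residues before its folded domain, so the site should be accessible. The intact fusions are soluble, and TEV works well in low-salt Tris at pH 7.4. Cleavage would have to be poor enough to leave free C1–GFP below its saturation concentration. A small shortfall could matter right at that threshold, but I see no reason for selective failure here, and a gel of the imaged samples would confirm cleavage.

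So I expect diffuse fluorescence for both fusions without TEV, and condensates for both with TEV. Full-length should give the stronger response, while C1 should give fewer or smaller condensates and more diffuse background. I would book the confocal.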